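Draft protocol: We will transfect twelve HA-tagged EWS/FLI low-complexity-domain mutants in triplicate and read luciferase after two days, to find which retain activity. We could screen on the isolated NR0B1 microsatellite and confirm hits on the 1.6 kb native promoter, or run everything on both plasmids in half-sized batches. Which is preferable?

Comments: The first route lets a trimmed element decide what survives. Trimming can remove support that the core relies on, much as peptides displayed to T cells can lose potency when residues outside their binding core are cut away. Here the cut removes flanking promoter DNA, so useful mutants could be discarded.

A mutant can look almost dead on the repeat yet match wild type on the native promoter, possibly through neighbouring factors. Take the second route.

1. Test all twelve on both reporters, with wild type, empty vector and an EWS-domain deletion at comparable protein levels.
2. Call those that work on only one context-dependent, and never inactive.
3. Check each class by depleting endogenous EWS/FLI and rescuing with the mutant, since activity on cellular genes may be only partial.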